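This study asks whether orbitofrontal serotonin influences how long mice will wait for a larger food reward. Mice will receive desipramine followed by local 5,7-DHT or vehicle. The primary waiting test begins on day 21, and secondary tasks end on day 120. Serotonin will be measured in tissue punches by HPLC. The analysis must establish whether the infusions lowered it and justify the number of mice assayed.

The customary analysis uses brains taken after the final task, but by then a successful lesion may be undetectable. In rats, an orbitofrontal loss of roughly 80% at three weeks can disappear by about three months, whereas medial prefrontal recovery is partial. That evidence is limited, so we will pilot the timing in mice and provisionally expect day-120 values near sham.

Verification will rest on separate, identically operated mice and their own shams, collected on day 21. Group size will be 16 × (SD/difference)² + 1, giving about 80% power at a two-sided alpha of 0.05. Placeholder values of 30 percentage points for SD and 60 for the difference give five per group before losses. Pilot estimates will replace both.

Raw serotonin, noradrenaline and dopamine concentrations in target and adjacent cortex will each be compared with shams. Day-120 measurements will describe recovery and will trigger no exclusions. We will attribute secondary outcomes to ongoing depletion only if an additional collection demonstrates it at that stage.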